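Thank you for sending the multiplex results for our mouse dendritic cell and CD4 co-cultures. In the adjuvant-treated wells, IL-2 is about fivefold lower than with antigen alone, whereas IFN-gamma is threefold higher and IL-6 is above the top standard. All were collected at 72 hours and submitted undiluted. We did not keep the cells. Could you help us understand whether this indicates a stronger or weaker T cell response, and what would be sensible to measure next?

It could be either, since IFN-gamma can rise while expansion falls. Activated T cells consume IL-2, but TLR7 or TLR9 agonists left with GM-CSF marrow dendritic cells can give this pattern while suppressing proliferation through nitric oxide and prostaglandin E2 (PGE2). The IL-6 probably comes mainly from the dendritic cells.

1. Rerun any remaining supernatant at 1:10 and 1:100 to bring IL-6 into range. If that describes your setup, also measure nitrite (Griess assay) and PGE2 (ELISA).
2. Repeat the culture, sampling IL-2 at 18 to 24 hours. Include adjuvant-treated wells without antigen and without T cells to reveal bystander cytokine production.
3. At 72 hours, measure proliferation dye dilution, live CD4 counts and CD25, plus intracellular IFN-gamma after brief restimulation.

Equal or higher early IL-2 with more divided cells would confirm a stronger response. If division is lower, check viability and titrate the adjuvant down. Test suppression with 40 µM L-NMMA and 10 µM indomethacin, separately and together, including antigen-only controls. Blocking nitric oxide alone may rescue little.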